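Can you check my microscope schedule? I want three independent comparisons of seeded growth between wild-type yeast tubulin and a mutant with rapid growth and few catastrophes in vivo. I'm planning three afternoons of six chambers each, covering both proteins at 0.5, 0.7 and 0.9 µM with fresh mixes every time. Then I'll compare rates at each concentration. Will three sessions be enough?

Day-to-day drift is what most reviewers would query, and running both proteins each afternoon takes care of it. But your schedule starts replicating before establishing that both samples are within the assay's reach. Seed-based measurements have an upper concentration limit, set by assembly in free solution, and it can drop when subunits bind one another more readily. Your mutant's phenotype makes that plausible, so you could finish with three sets of wild-type rates and nothing to pair them with.

Book a scouting session first, taking the pure mutant from 0.9 down to roughly 0.1 µM. It may grow measurably only at levels too dilute for wild type. If so, use the three afternoons to run each protein at several concentrations within its own range, and change the analysis: fit rate against concentration for each day and compare the slopes.

Pencil in a second scouting session in case no dilution works, because the fallback has little track record. It uses 1:1 mixtures containing 0.25, 0.35 and 0.45 µM of each protein. If they grow, each replicate afternoon needs seven chambers: three mixtures, three of wild type at the same totals, and one of 0.45 µM wild type to check that its share alone can't sustain growth. Report those rates as the mixture's.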